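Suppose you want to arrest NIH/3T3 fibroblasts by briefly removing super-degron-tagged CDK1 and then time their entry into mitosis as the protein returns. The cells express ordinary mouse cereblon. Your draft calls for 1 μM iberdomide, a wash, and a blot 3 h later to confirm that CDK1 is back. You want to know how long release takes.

**Why might that blot mislead you?**

It could catch a temporary rise. Tagged EGFP in this line increases 3 h after washout of 0.1 or 1 μM, only to decrease at 6 h. A similar dip in CDK1 could look like an inherently slow release.

**Which dose is the better starting candidate?**

Start with 10 nM. It depletes EGFP almost as rapidly, and the signal regains about 70% of its initial level by 3 h and is still there at 24 h. You cannot take the same behavior for granted with CDK1.

**How should you choose the final dose?**

Apply vehicle, 10 nM and 1 μM for 6 h, wash identically, and measure CDK1 and a reference separately at 0, 3, 6 and 24 h. Further titration may or may not help, but try 1 and 3 nM if 10 nM relapses, or 30 and 100 nM if only 1 μM depletes sufficiently. Time mitotic entry only with a dose that arrests the cells and lets CDK1 return and stay.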